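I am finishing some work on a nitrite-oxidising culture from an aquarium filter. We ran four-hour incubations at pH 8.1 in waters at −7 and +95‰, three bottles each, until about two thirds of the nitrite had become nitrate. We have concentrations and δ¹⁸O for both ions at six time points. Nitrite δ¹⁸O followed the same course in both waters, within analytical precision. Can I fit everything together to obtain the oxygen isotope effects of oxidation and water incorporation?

Fit all six bottles together with one set of isotope effects. Pooling becomes risky when nitrite swaps oxygen rapidly with water, because errors in modelling that exchange can make estimates vary with the label. Your nitrite behaved identically in waters about 100‰ apart, so exchange was negligible and you need no extra label levels.

Obtain the oxidation effect from δnitrite ≈ δinitial − εoxidation × ln f, where f is the fraction of nitrite remaining and positive ε means normal fractionation.

Model the nitrate formed at each moment as ⅔δnitrite + ⅓δwater − E, using each bottle's measured water value. Accumulate that product over time, and include any nitrate present at the start in the mass balance. Since E = ⅔εoxidation + ⅓εwater, the water incorporation effect is 3E − 2εoxidation. Propagate the errors with their covariance, and expect this effect to be less precise than E.

Leave both signs open, inspect the residuals as usual, and compare posteriors with priors if your fit is Bayesian. Then report the shared estimates with their intervals.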